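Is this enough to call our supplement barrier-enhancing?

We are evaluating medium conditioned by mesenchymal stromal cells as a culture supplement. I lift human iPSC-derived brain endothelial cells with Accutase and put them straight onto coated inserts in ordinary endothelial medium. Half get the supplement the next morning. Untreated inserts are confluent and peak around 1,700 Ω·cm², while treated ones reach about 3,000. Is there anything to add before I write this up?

Best answer: Writing it up now could credit your supplement with building a tighter barrier when it only repairs replating damage. Even freshly dissociated, these cells attach and spread better with ROCK inhibitor. Without it, they can lose about half their resistance while still looking confluent, staining normally and exceeding 1,500 Ω·cm².

Split one suspension and seed half with 10 µM Y-27632 and half without. After 24 hours, replace the medium in both compartments, leaving out the inhibitor. Then give each half either supplement or control medium. Read duplicate inserts daily for a week, subtracting the blank resistance and multiplying by filter area. Do this for at least three differentiations.

The comparison that matters is supplement against control among inserts plated with inhibitor. A gain over that control, provided it is high and stable, supports your claim. If the supplement merely lifts the inhibitor-free inserts to that level, call it rescue.

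Pericytes and their conditioned medium can produce such rescue, although the evidence is narrow. Your four groups will show whether stromal cell medium does too.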